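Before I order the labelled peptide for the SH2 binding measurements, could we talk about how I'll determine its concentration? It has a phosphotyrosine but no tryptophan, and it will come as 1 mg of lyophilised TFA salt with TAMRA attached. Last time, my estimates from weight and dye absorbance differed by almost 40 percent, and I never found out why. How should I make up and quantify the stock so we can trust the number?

I'd use TAMRA absorbance for routine measurements and calibrate it once by amino acid analysis. Weight usually overestimates peptide, since counterions and water often make up 20 to 40 percent of the powder and a nominal 1 mg is approximate. That probably explains your discrepancy if the absorbance figure was the lower one. Order single-isomer TAMRA, at least 95 percent HPLC purity with free dye removed, and ask for net peptide content.

Spin the vial and dissolve everything in it to a nominal 0.5 to 1 mM in DMSO, or in buffer if it's freely soluble, checking the pH because the salt is acidic. Make three independent dilutions to around 5 µM and scan from 450 to 650 nm. Use the peak near 555 nm and the supplier's extinction coefficient for that solvent. Quoted values span roughly 65,000 to 95,000 per molar per centimetre, so that choice alone could also explain your gap. Avoid 280 nm, where the dye swamps phosphotyrosine.

An enlarged shoulder near 520 nm suggests dye stacking, which makes you underestimate concentration, so dilute further or compare in 6 M guanidinium chloride. Send an aliquot of this same stock for amino acid analysis, then freeze the rest in single-use, low-binding tubes in the dark. With tracer well below the Kd, your fit will depend far more on the SH2 concentration.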